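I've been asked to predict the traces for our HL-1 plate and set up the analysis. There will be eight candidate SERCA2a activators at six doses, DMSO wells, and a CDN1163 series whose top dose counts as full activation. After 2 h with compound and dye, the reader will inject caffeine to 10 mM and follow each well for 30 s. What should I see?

Calling one drug's response "full activation" assumes that all of it comes from the target. If the drug also touches something else that shapes the signal, I'll be demanding that every candidate reproduce a side effect.

What shapes this signal? The height reflects stored calcium, while the fall, with caffeine still present, mostly reflects Na⁺/Ca²⁺ exchange. A clean activator should therefore give a taller peak that still halves in 3–5 s. CDN1163 gives the taller peak, but its half-decay climbs with dose from around 3 s to around 50 s, possibly through an effect on the exchanger. So its top wells may not be halfway down when recording stops. Their peaks may be inflated too, by an unknown amount, making our candidates look weak.

The evidence comes from one set of conditions, so I'll pilot the top dose for three minutes, reading at least every 2 s, and set the window from that. My sheet will score peak minus baseline against the same-plate DMSO mean, with CDN1163 serving only to confirm a response. Each well also gets a half-decay time as an off-target check, or a lower bound if it never gets there. I'll provisionally leave doses above twice the DMSO half-decay out of the ranking.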